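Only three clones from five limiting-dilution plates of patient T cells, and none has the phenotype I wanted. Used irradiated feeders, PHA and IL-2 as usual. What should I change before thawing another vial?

I would enrich for your phenotype before cloning, since three clones could easily miss a rare or slow-growing population. First, rehearse with healthy donor cells. Efficiency below roughly 10% points to your culture conditions.

1. Rest thawed cells overnight, then sort live cells of the desired phenotype at one per well, or enrich and plate at 0.5, 3 and 10, subcloning later.
2. Use round-bottom wells with 100,000 freshly irradiated PBMC pooled from two or three donors, 5 to 10% human serum and titrated PHA.
3. Replenish IL-2 at 100 to 200 IU/mL twice weekly, adding IL-15 at 5 ng/mL for memory CD8 cells.
4. Restimulate at day 14 and keep plates four weeks to catch slow clones.

Keep a bulk culture as backup. If the phenotype disappears there too, suspect a growth disadvantage or unstable expression.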